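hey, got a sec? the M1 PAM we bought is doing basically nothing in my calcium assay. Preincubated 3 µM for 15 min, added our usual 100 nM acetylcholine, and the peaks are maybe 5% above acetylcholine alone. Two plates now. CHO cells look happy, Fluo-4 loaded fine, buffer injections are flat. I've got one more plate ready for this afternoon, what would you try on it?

I'd drop the acetylcholine. In M1 CHO cells, 100 nM is often near maximal, leaving a PAM no room to show anything. You want about EC20.

Run full acetylcholine curves this afternoon, roughly 10 pM to 1 µM in half-log steps, with matched DMSO, 3 µM PAM and 10 µM if soluble. A leftward shift is your answer, even with an unchanged maximum. Include BQCA as a positive control if you have it.

Record during PAM addition too, because some M1 PAMs activate the receptor themselves and can desensitise it or deplete stores during preincubation. Adding PAM and acetylcholine together in a spare row gets around that. If nothing shifts, make fresh stock and check its reported potency at your receptor species.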